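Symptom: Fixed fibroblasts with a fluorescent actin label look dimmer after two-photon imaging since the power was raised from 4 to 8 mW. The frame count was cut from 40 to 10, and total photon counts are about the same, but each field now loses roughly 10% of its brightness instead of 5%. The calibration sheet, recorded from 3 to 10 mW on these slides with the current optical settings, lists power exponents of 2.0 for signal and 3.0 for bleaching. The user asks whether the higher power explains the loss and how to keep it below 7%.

Two-photon signal and bleaching each have their own dependence on power, and the bleaching exponent varies between dyes. At equal photon counts, a power ratio r changes the bleaching dose by r^(b−s), where b is the bleaching exponent and s is the signal exponent.

Predictions go wrong when b = 3 is assumed for an uncalibrated stain. Fixed DAPI near 590 nm, for instance, appears to have an exponent no higher than 2. In this case, both exponents come from the slides in use and cover both powers, so the usual square-and-cube calculation applies.

Cause: Doubling the power gives four times the signal and eight times the bleaching per frame. A quarter as many frames therefore delivers twice the dose, which accounts for the change from 5% to about 10%. There is no reason to suspect an instrument fault.

Remedy: Reduce the power to 5 mW and collect 26 frames, since 40/1.25² is about 26. The dose will be about 1.25 times the original, giving a loss of a little over 6%.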